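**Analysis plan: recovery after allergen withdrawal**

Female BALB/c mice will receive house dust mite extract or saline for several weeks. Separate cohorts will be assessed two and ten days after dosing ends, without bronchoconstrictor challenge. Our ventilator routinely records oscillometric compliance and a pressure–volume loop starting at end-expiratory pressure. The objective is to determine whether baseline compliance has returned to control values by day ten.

The primary outcome will be full-range compliance from degassed lungs. Routine readings shift only a few percent even when this outcome is down 35%, so their null results will never count as recovery.

After routine recordings, deeply anesthetized mice will undergo terminal degassing (five minutes each of oxygen and occlusion), slow inflation to 40 cmH₂O and deflation to −10. Deflation slopes at 3–7 cmH₂O will be modeled by exposure, day and their interaction. Because about half the deficit should remain at day ten, we provisionally allow twelve mice per group, subject to a pilot.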